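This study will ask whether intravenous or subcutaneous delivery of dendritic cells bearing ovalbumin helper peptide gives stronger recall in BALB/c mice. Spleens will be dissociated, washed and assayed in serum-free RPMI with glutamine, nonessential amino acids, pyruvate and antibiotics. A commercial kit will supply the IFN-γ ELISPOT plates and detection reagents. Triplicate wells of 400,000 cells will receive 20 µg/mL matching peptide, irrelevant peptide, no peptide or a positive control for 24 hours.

The primary outcome will be peptide-specific spots per million splenocytes, with the mouse as the unit of analysis.

A proprietary kit medium can give high no-peptide counts in a single immunization group, and that situation calls for retesting in base RPMI. The cells in this study will be in serum-free RPMI from dissection onward, and that medium supports 24-hour recall. The standard analysis therefore applies, with no comparison of media.

1. All plates will be counted with the same reader settings by someone unaware of the delivery route. Wells with damaged membranes will be excluded before the groups are revealed.
2. A sample will be accepted if its positive control meets the laboratory's criterion, fixed in advance. Every exclusion will be listed with its reason.
3. Triplicates will be averaged for each mouse and condition. Each animal's no-peptide mean will be tabulated next to its stimulated counts.
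4. Net recall will be calculated as the matching-peptide mean minus the no-peptide mean, multiplied by 2.5 to convert from 400,000 cells to one million.
5. The same calculation will be applied to the irrelevant-peptide wells to show the specificity of the response. Negative differences will be retained, since replacing them with zero would bias the means upward.
6. Net recall will be compared between routes with a two-sided Welch's t test, which allows the groups to have different variances. Each mouse will contribute one value, because wells from the same spleen are not independent.
7. The figure will display every animal together with the group means, and the methods will state the medium and incubation time.

The conclusion about delivery route will rest on the difference in mean net recall and its 95% confidence interval.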